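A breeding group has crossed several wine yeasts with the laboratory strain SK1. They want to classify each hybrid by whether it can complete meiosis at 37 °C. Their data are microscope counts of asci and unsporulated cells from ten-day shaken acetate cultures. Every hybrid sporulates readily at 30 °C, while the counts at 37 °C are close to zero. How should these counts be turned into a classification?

An ascus enters the count only when a cell completes sporulation under the conditions supplied. The efficiency, E = asci / (asci + unsporulated cells), therefore depends jointly on strain, temperature and culture method.

Reading a low E as an inability to sporulate when hot assumes that the method hardly matters. Near the upper limit, that assumption fails: a few percent in liquid can correspond to a large majority on agar. It follows that you should hold 37 °C fixed and change the method. Cooling the cultures would answer a different question.

Grow three colonies per hybrid overnight, each in 5 mL YPD at 30 °C. Pellet, resuspend in 450 µL sterile water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Incubate plates at both temperatures for ten days, then calculate E from two counts of at least 200 cells.

Classify any hybrid that sporulates appreciably as capable. Some may still fail, and direct comparisons are scarce, so record negatives as failures under the methods tried.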